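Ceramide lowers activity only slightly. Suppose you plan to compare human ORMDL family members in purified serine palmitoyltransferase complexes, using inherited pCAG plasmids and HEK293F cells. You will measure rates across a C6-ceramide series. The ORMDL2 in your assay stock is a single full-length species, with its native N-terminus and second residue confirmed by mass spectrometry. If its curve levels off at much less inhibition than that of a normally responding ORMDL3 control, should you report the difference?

Yes, provided that it passes the ordinary assay checks. Weak inhibition is a known property of complexes containing ORMDL1 or ORMDL2.

A poor response can be a construct artefact when the regulatory subunit lacks its proper N-terminus. In ORMDL3, a 14-nucleotide cloning remnant ahead of the start codon gives mostly an apparently shortened protein that assembles but leaves the purified complex insensitive to ceramide. The remedy there is to reclone without the remnant while keeping the native second residue.

Your ORMDL2, however, is confirmed full-length and native in the very stock being assayed. That excludes shortening by any route, whether an internal start or proteolysis, and it also excludes an altered second residue. Whatever the plasmid's history, it has delivered the right protein. Weak inhibition alone gives no reason to rebuild it.

Handle the result as you would any comparison of related proteins.

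1. Confirm that product formation is linear with time and enzyme concentration, since substrate depletion can compress differences between rates.
2. Check on the purification gel that the complexes contain comparable amounts of ORMDL relative to enzyme.
3. Use the same ceramide stock, solvent concentration and detergent concentration for both. The responding ORMDL3 control shows that the lipid is being delivered.
4. Subtract background, and express each rate as a fraction of that complex's own vehicle rate.
5. Fit each curve with a free lower plateau. If the ORMDL2 response is too shallow to define a half-maximal concentration, give the inhibition at a stated concentration instead.
6. Repeat the measurements to estimate their uncertainty.

Keep the construct, and report a reproducible difference as weaker ceramide inhibition of the ORMDL2 complex under your assay conditions.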